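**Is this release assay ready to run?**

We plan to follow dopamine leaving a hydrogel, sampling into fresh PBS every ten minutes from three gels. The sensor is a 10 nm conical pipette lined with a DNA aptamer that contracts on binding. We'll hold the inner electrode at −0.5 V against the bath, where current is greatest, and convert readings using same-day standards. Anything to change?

**Best answer**

You've chosen a setting for its baseline, although what you need is its response. If the thing being detected both helps and hinders a signal, even a strong signal may barely move.

Contraction concentrates the layer's charge, which boosts current at negative bias, but it probably also impedes ions, which takes the gain away. Your standards and samples could all resemble blanks, leaving you with no release curve.

Move the readout to the low-current branch, near +0.5 V. There, denser charge and reduced permeability both lower the current. Confirm by a full sweep that this is the smaller branch, at roughly a third of the other, and calibrate its fractional decrease, expecting something around 10%. Find where the standards plateau, and dilute your gel samples to fall below that before reading them at +0.5 V.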